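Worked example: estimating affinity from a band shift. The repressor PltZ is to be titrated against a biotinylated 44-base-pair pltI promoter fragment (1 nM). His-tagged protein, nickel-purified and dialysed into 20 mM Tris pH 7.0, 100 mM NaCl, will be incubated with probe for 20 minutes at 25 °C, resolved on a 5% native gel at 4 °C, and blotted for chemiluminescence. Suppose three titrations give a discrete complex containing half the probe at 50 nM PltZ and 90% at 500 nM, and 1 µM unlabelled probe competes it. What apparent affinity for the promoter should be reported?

Your numbers can first be checked against simple binding. With probe at 1 nM, very little protein is tied up in complex, so the 50 nM midpoint approximates the dissociation constant. That constant predicts 500/550, or 91%, bound at 500 nM, which matches your 90%.

I would next ask whether the biotin, the His tag or a contaminant from the nickel column could create the shift. Binding that depended on biotin would survive addition of unlabelled DNA, so your competition argues against it. The tag carries little charge at pH 7.0, and a contaminant making up a few percent of the preparation would need roughly nanomolar affinity to explain the midpoint. General stickiness towards DNA is not strictly excluded by self-competition. However, in 100 mM NaCl it usually gives smears, ladders or material in the wells as protein rises. One discrete complex that saturates as predicted over a tenfold range is much more consistent with a defined site. A scrambled competitor would be needed if you also wanted to quantify selectivity.

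The buffer and gel have side effects too. Tris becomes more alkaline on cooling, and electrophoresis separates the partners, allowing some complex to dissociate. Substantial loss would leave a trail between the bands and make 90% binding hard to reach, so it is probably minor here. Likewise, the membrane and chemiluminescent detection might register bound and free DNA unequally, but with unsaturated exposures that should move the midpoint only modestly. These are the ordinary reasons for calling the value apparent.

I would report an apparent Kd of about 50 nM for PltZ binding the 44-base-pair pltI promoter fragment. Give the buffer, the 25 °C incubation and the 4 °C gel conditions, and state whether the protein concentration refers to monomer or dimer.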